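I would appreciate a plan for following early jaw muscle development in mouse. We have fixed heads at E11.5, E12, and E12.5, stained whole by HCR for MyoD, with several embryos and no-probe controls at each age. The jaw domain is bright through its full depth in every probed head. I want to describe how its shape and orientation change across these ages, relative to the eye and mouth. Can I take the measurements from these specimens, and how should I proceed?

Yes, use the heads you have. Whole mounts become misleading when a faint transcript seems absent from young facial mesenchyme and that absence is used to date its onset. Such a claim needs fresh-frozen sections. Your domain is bright throughout at every age, and your question concerns its geometry, which intact specimens preserve well.

1. Stage each embryo from its morphology and your dissection records. Littermates can differ enough to blur a half-day comparison.

2. Clear all heads by the same HCR-compatible procedure for the same time, since clearing can shrink or swell tissue.

3. Mount them with spacers in a consistent orientation, so that the coverslip does not flatten the jaw.

4. Set the confocal to avoid saturation in the brightest specimen, then keep those settings for all heads, including controls.

5. Collect stacks that contain the entire domain and both landmarks. Use a z-step of about half the optical section thickness, and correct axial distances if the immersion and mounting media differ in refractive index.

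6. Estimate background from the no-probe heads and segment MyoD with one rule throughout. Inspect the outlines slice by slice, excluding autofluorescent blood and neighboring muscle groups.

7. Align the reconstructions using the midline, eyes, and mouth. Measure the length, width, and long-axis angle of each domain, along with its distance from each landmark. Record head size to distinguish overall growth from changes in proportion.

8. Repeat the measurements with slightly higher and lower thresholds to confirm that the trends persist.

9. Summarize by stage, treating each embryo as one replicate and averaging its left and right sides.

Present the result as the changing anatomy of the MyoD domain from E11.5 to E12.5, measured in cleared whole mounts, and show a representative reconstruction for each age at the same scale.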